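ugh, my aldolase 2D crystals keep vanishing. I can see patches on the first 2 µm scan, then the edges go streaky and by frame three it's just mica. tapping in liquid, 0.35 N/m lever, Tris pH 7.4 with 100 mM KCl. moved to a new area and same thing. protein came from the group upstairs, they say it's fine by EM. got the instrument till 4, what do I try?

You're most likely sweeping weakly bound crystals off with the tip, since each fresh area starts out intact. Try these in order, moving each time:

- Cut the free amplitude to 1 to 2 nm, keep the setpoint at 90% or more of that, and scan at 1 to 2 lines per second.
- Redeposit on fresh mica for 30 minutes with 10 to 20 mM MgCl2 and only 25 mM KCl, since potassium competes for the surface. Image in that buffer.
- Switch to a lever around 0.1 N/m.

Zoom out after three frames. A bare square confirms sweeping, while loss everywhere suggests dissolution, so ask upstairs for their crystallisation buffer and image in that. If nothing holds by 3, try poly-L-lysine-coated mica.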